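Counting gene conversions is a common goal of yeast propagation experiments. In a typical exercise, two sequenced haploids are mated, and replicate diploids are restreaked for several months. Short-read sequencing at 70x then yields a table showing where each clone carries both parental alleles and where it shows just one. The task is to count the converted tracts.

Count a tract only if ten or more consecutive SNPs support it, or an independent test confirms it. Adjacent sites share reads, so even deep, carefully aligned data can produce false homozygous runs, especially of two or three markers. Ten is a provisional figure that sacrifices some real events. To calibrate it, sequence all four spores of tetrads from several of the same clones. Real tracts segregate 4:0, whereas miscalled ones usually segregate 2:2. Choose the lowest SNP count at and above which the spores contradict nothing.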